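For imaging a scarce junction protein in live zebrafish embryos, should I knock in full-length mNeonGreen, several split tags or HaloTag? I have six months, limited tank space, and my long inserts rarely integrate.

I'd use split tags, since integration is your bottleneck. Try three or four GFP11 copies, roughly 200 to 250 bases, in a single-stranded donor injected with Cas9 protein at the one-cell stage. Avoid disrupting any C-terminal PDZ-binding motif.

First, spend two weeks checking localization and brightness with injected fusion and GFP1-10 mRNAs. Request a GFP1-10 line now, because mRNA only covers the first day or two. Raise only clutches with good junction PCR results, then screen founders at about three months and image their offspring.

HaloTag with JF646 is better if autofluorescence swamps the pilot, while full-length mNeonGreen suits very early stages, when complementation lags. Both need the longer inserts you struggle with, so I'd give them tank space only if the pilot fails.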